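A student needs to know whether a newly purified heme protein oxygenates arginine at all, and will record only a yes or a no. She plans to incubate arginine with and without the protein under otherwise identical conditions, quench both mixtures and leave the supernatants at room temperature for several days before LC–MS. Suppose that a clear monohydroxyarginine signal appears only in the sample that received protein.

1. How is such a peak usually read, and when does that reading fail?

It is usually taken as a direct enzyme product, which is risky when assigning the order or position of hydroxylations. In quenched oxygenase supernatants, Nδ,Nω-dihydroxyarginine is gone after a week at room temperature while the monohydroxy signal increases, very likely through chemical breakdown. Such assignments require aging protein-free aliquots to see whether each isomer grows fast enough to account for its fresh level.

2. Does that difficulty affect this student's question?

It does not, because she asks only whether oxygenation occurs. Whether the monohydroxyarginine was released directly or came from a doubly hydroxylated product, the protein had to oxygenate arginine first. Her matched control shows that the signal depends on adding protein, and she makes no claim about which nitrogen reacts or how many times.

3. What should she do with the result?

She should use the ordinary comparison with her control, with no need for an aging experiment, and record a yes.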